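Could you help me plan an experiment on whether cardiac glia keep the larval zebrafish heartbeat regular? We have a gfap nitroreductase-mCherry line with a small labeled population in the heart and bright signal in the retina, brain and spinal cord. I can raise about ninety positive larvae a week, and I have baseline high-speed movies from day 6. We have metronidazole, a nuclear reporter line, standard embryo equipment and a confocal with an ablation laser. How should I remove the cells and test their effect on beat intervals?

Deliver the metronidazole through the caudal vein. Soaking these larvae would also ablate central glia, which could itself disturb the heartbeat. Injection can deplete the cardiac population without a detectable retinal change.

Do not reject the route because concentration × injected volume / body volume falls far below a bath dose. The heart receives the bolus before it spreads, so that average can understate its exposure. Likewise, the drug can enter nervous tissue without reaching an ablating dose. This first-pass explanation is reasonable, though it has not been measured.

1. Cross in your nuclear reporter so that cell counts can support the fluorescence measurements.

2. Pilot several doses, comparing single and daily injections during days 3 to 5. Remember that cardiac glia emerge around day 4. Select the lowest exposure that depletes the heart.

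3. Inject siblings with that regimen or matched vehicle. About eight per group is a sensible start for detecting cardiac depletion.

4. On day 6, record the heartbeat and image both heart and retina, keeping settings constant between groups. Subtract background and calculate loss for each organ as 1 − treated mean / vehicle mean. Look for a clear cardiac drop with little retinal change, and reduce the dose if both decline. There is no established percentage to expect.

5. Size the retinal comparison separately, using 16 × (standard deviation / smallest important difference)² larvae per group. If your standard deviation were 20% of the control mean and a 15% loss mattered, you would need 29. Check that the confidence interval excludes that loss, since a nonsignificant test alone does not show sparing.

6. Examine the brain and spinal cord directly, and the gut if it matters to your interpretation. The evidence covers few retinas and one driver in young larvae, so partial loss remains possible. Do not assume that it extends to older fish or more sensitive nitroreductase variants.

7. Laser-ablate the same cardiac cells in separate larvae, with their own sham controls. If both methods change beat intervals similarly, drug toxicity and brain damage become unlikely explanations.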